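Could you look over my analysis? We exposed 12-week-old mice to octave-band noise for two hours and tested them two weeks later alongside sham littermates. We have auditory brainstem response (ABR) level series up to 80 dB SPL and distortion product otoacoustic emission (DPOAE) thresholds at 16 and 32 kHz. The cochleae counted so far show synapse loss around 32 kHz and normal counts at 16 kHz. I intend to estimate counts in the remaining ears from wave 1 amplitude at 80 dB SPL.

Go ahead with 80 dB SPL. That level is a handicap when synapses have been lost broadly, through aging or a noise exposure long ago, because amplitude at 60 dB SPL then predicts counts better. Your mice were tested two weeks after exposure and have a focal lesion. Lowering the level does not help with that kind of damage.

1. Measure wave 1 at 80 dB SPL with the same peak-picking rule in every ear. Pair each amplitude with the DPOAE threshold and synapse count at the matching frequency.
2. Calibrate on your own counted ears, including both exposed and sham animals. An equation trained without recent focal lesions will overestimate the synapses surviving inside one.
3. Fit synapses per inner hair cell = b0 + b1 × amplitude + b2 × DPOAE threshold.
4. Estimate root-mean-square error by repeated ten-fold cross-validation. Keep all data from a mouse in one fold, since its measurements are related. Require lower error than both an intercept-only model and a DPOAE-only model.
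5. Plot residuals against threshold, frequency and exposure group. Look especially at 32 kHz in exposed ears, where a good overall fit could hide overestimates.
6. If those checks pass, apply the equation to the uncounted ears and report the error alongside the estimates. Be prepared for errors of four or five synapses per hair cell, and use histology wherever you need finer distinctions.

Since you already have the level series, you can also try the slope across all levels, adjusted for DPOAE threshold. Expect a modest gain of perhaps half a synapse. The evidence for that is limited, so check it on the same folds. There is no need to book envelope following response recordings, which are unlikely to add anything beyond your DPOAEs here.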